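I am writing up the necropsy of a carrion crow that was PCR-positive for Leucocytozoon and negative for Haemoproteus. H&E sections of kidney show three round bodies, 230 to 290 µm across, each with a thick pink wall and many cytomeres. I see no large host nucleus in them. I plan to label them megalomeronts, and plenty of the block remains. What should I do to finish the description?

First test whether those walls belong to blood vessels. Ordinary meronts crowded into a vessel can reproduce the size, wall and cytomeres you describe. Stain adjacent sections for alpha-smooth muscle actin, using normal renal vessels as controls. Look for a cellular lining, erythrocytes inside an intact wall, and vascular branches. If actin labeling and anatomy agree, report intravascular meront clusters. Reserve "megalomeront" for one enlarged host cell with a greatly enlarged nucleus, which deeper levels may reveal. Otherwise, leave the stage undetermined. These criteria rest on little material, so confirm agreement across sections.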